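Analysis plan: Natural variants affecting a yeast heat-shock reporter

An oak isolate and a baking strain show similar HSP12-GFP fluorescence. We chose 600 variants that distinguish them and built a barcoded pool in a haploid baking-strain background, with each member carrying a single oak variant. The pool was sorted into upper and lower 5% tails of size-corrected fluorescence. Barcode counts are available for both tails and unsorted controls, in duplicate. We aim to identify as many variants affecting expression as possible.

These counts arise because each cell's genotype shifts its chance of entering a tail. In progeny of a cross, that genotype comes in long blocks, where opposing alleles can cancel, and unselected intercrossing before sorting may expose them. That benefit is inconsistent across laboratories, so readers mapping a cross should verify it by replication.

Here each strain carries one variant in a shared background, leaving nothing for recombination to separate. We will therefore compare barcode frequencies between tails as usual, control the false discovery rate, and report effects that agree between duplicates.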